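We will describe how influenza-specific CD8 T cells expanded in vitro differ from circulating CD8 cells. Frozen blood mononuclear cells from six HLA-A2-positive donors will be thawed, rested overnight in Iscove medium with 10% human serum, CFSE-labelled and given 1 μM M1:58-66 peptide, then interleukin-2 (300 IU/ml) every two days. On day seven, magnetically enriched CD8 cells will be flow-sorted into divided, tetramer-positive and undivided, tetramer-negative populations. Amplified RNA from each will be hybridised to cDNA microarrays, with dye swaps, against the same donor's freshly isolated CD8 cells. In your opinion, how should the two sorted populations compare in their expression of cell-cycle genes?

CFSE halves with each division, so this sort separates peptide-driven, proliferating cells from bystanders that have stayed out of cycle. Culture and sorting could themselves shift expression relative to fresh cells, but both populations share the flask, interleukin-2 and handling, and the common reference cancels when they are compared. Handling also mainly affects stress and immediate-early genes, and would not mimic a coordinated replication programme.

The divided, tetramer-positive cells should therefore express cell-cycle genes much more strongly, including MKI67, PCNA, TOP2A, the MCM genes, CDK1 and cyclins A2 and B1. The undivided cells should lie much closer to the largely quiescent fresh cells, with perhaps a modest rise from interleukin-2.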